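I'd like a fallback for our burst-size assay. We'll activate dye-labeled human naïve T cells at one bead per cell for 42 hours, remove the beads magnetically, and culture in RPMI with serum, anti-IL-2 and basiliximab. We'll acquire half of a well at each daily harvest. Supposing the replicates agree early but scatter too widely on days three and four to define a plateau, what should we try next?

Scatter that grows with time would make me ask what the cells have been living without. Shutting down a pathway removes all of its benefits, including any protection from death, and estimates deteriorate as the population dwindles.

You block IL-2 to stop it from driving division, but activated T cells also depend on it to survive. Acquiring the whole well would give you more events from the same depleted population, and the plateau could still be lost.

Try putting IL-2 back while leaving both antibodies in. Use 31.6 U/mL recombinant human IL-2 with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab, starting at replating. It sounds self-defeating, since the dose exceeds neutralizing capacity about threefold, yet more cells survive and division ends essentially on schedule. Residual signaling through the receptor's beta and gamma chains may explain this, though that is unproven. Don't drop the basiliximab, as you can't assume the same result with CD25 available. Run your old condition alongside, look for better late survival with matching early mean division numbers, and cut the dose if division increases.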